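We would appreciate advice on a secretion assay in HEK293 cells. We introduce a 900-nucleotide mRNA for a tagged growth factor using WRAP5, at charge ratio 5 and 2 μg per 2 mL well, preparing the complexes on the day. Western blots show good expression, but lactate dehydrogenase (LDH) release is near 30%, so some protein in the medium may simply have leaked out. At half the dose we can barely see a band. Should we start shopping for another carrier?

Try letting your present formulation age first. Same-day preparation seems safest, but fresh WRAP5 complexes can be harsher than ones stored already mixed, and the stored ones can still express well.

For six wells, pipette 12 μg of mRNA into 36 nmol of peptide, with both in equal volumes of 5% glucose. After 30 minutes, sonicate for five minutes, then leave the tube at 4 °C for a month. Nobody knows whether a shorter wait works. Set aside peptide and frozen mRNA from the same lots.

On the test day, confirm by light scattering that the particles measure 50–90 nm, and make a fresh batch from the reserves. Give both to one plate, serum-free for four hours, before adding serum to 10%. At 24 hours, measure LDH and run all samples on one blot, since separately normalized blots cannot establish equal potency.

Adopt the stored batch if leakage drops, ideally well below 20%, and your band remains usable. If both vanish, suspect lost material. Support for this is limited to a reporter in HeLa cells, so let your own plate decide.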